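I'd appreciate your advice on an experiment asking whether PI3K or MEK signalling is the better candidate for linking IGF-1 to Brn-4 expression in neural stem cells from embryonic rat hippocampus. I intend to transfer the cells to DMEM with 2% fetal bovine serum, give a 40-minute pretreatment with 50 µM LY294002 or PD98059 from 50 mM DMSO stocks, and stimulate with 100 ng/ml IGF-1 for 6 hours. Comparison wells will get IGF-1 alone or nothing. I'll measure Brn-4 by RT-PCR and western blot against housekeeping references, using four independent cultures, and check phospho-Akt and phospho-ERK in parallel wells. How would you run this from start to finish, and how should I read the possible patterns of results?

Your design can identify the better candidate: it is the pathway whose inhibitor blocks both its own phosphorylation readout and the rise in Brn-4.

Split each culture across all four conditions at equal density in the 2% serum medium. Add inhibitors at 1:1,000, give the comparison wells the same volume of DMSO, and add IGF-1 after 40 minutes without washing. Lyse the signalling wells at about 15 to 30 minutes with phosphatase inhibitors, and blot for phosphorylated and total Akt and ERK. At 6 hours, check that the cells look healthy and harvest RNA and protein. Keep PCR and blots within their quantitative ranges, normalize to your references, and analyse log values by ANOVA with culture as a block and an n of four. Compare each inhibitor with IGF-1 alone and with the other inhibitor, correcting for multiple comparisons.

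Could the solvent pass for pathway inhibition? The final DMSO concentration is only 0.1% for under seven hours, which is unlikely to shift Brn-4 appreciably. Both inhibitors also carry the same amount, so it cannot explain a difference between them.

First confirm that IGF-1 raises Brn-4. If LY294002 then suppresses phospho-Akt and the induction, while PD98059 suppresses phospho-ERK but leaves Brn-4 high, PI3K is the better candidate. The reverse pattern favours MEK. If both reduce induction, both pathways may contribute, and the phospho-blots will show whether one inhibitor also dampens the other pathway. If neither does despite effective inhibition, suspect redundancy or another route, and try the two together. An inhibitor that fails to lower its phosphorylation readout tells you nothing about that pathway's role. A change in mRNA without a change in protein may simply mean that the protein needs longer than 6 hours.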